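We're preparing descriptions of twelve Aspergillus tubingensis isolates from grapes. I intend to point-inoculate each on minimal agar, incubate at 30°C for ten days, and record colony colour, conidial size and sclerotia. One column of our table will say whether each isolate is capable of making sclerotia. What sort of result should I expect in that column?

That column turns behaviour in one bare environment into a statement about ability. Stripping an environment down can remove the signals that bring a behaviour out, leaving capable organisms looking incapable. Young mouse pups on entirely clean bedding may freeze instead of approaching their mother, probably because nothing smells familiar. A little home bedding helps them move.

Minimal agar could be your clean cage. I would believe any positives, but suspect that some blanks will be false. The related Aspergillus niger gives grounds for this, since its laboratory strain makes essentially no sclerotia on ordinary plates despite being well able to.

In that species, 25–100 conidia spread on malt extract agar with 1% (v/v) Triton X-100 yield abundant sclerotia after six days at 30°C. The mechanism is unknown, and the detergent fails on minimal and complete media. Your species needs its own check. Pour separate malt extract plates with 0, 0.05, 0.1, 0.5 and 1% Triton, include laboratory A. niger as a positive control, and inspect on days 6 and 14. Sclerotia on a previously blank isolate would settle its ability. Try remaining negatives on a second base, such as oatmeal agar, before entering "not observed under these conditions".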